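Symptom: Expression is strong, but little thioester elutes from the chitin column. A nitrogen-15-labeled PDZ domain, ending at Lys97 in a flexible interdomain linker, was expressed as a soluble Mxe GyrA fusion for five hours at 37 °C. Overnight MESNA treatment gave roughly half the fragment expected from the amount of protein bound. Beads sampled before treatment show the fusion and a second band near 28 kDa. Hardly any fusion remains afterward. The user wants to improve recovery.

The 28 kDa band was there before any thiol was added. It matches the tagged intein alone, suggesting that the junction hydrolyzed in the cells and the labeled domain washed away. Lys, Arg and Gln rank well in cleavage tables but can forfeit around half the fusion this way. Longer elution cannot recover it.

Reclone so that the fragment ends at a linker glycine, introducing one if tolerated. Despite its low ranking, glycine usually keeps about nine-tenths of the fusion intact and still gives good recovery. Cooling to 18 °C also limits hydrolysis but sacrifices expression, so compare intact fusion per liter.

Test the new construct unlabeled, for six hours at 25 °C. On a thiol-free gel, divide band intensities by molecular masses and calculate loss as intein / (intein + fusion). Cleave for at least 12 hours at room temperature using 200 mM MESNA in strongly buffered HEPES, pH 7.4.

This remedy has a mixed record across laboratories and applies only to GyrA at flexible junctions. Verify release, thioester mass (+124 Da), ligation and function before labeling again.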